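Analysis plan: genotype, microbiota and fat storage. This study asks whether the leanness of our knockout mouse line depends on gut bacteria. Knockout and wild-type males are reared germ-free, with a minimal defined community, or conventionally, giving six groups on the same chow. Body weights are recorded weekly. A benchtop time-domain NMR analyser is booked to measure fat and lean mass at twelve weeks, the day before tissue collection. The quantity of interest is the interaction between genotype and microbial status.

**Primary outcome.** Adiposity will be judged from fat depots dissected and weighed blind. NMR fat mass will be secondary, even when expressed in grams.

**Rationale.** Expected full caecal weights are roughly 3 g, 1.5 g and 0.5 g in germ-free, minimally colonised and conventional animals. EchoMRI can misread germ-free caecal contents as fat, accounting for a few per cent to nearly half of the reported value, and our analyser works on the same principle. Such an error could create or conceal an interaction.

**Corrections ruled out.** Calibration does not account for gut contents. Caecum-free body weight leaves the fat signal as it was, and no constant can correct an error so variable. Carcasses will not be rescanned, because scanning after caecum removal can itself raise fat readings in conventional mice.

**Collection.** Live scans will supply lean mass. At necropsy, operator A will record body weight, then excise and weigh the full caecum, which would otherwise disclose microbial status. Operator B, unaware of group and caecal size, will collect and weigh the interscapular brown, inguinal white and visceral white depots using landmarks agreed beforehand.

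**Model.** Each depot will be analysed in grams:

depot mass = intercept + genotype + microbial status + genotype × microbial status + slope × size

Size is body mass minus full caecal mass, with live lean mass as an alternative. Total body mass will not be used.

**Diagnostics and reporting.** Support for the artefact is limited to EchoMRI in young adult, chow-fed males, with no chemical reference, so its magnitude on our analyser is unknown. We will graph NMR fat against total depot weight for each group and treat an upward shift or greater spread in germ-free groups as a sign of interference. Depot weights will be presented as an adiposity index. Matching scans alone will not be taken to show matching fat mass.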